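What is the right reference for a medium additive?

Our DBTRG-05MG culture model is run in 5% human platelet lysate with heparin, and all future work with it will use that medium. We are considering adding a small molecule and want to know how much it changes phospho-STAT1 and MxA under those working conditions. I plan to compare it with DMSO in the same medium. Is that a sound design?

Platelet lysate with heparin raises STAT1, STAT2 and IRF3 phosphorylation in DBTRG-05MG cells before any compound is added. That makes vehicle wells misleading when they are meant to represent resting cells, and such assays should use 10% fetal bovine serum.

You are asking what the molecule adds in the medium where it will be used. Any activation already present belongs in your reference. Keep the lysate, match the DMSO concentration across wells, and report treated over vehicle as the effect in that medium, just as you planned.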